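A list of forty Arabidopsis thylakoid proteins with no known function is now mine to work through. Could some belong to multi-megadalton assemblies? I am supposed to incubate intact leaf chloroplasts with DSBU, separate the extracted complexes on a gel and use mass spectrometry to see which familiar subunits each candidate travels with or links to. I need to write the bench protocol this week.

My default would be digitonin, but it extracts ever less protein as the chloroplasts get more DSBU, and by 5 mM there are no bands to see. Cross-linking after solubilization would avoid that, but I want contacts captured inside the organelle. Dodecyl maltoside after a low dose serves smaller complexes well and gives much less above 2 MDa, just where I need it.

That brings me to SDS, normally my last choice. It beats the mild detergents for protein and cross-links at 2–9 MDa, though I shouldn't treat that order as settled, and I will run a digitonin extract for comparison. Unfolding might also make an ordinary complex look enormous, so my table will say "apparent mass."

A pale stain won't worry me. I will look for known subunits sharing slices and for cross-linked peptides high in the lane.

My protocol will specify 1 mM DSBU for 2 hours and 1% SDS for 20 minutes at room temperature, followed by a Coomassie-free, large-pore gel with 0.1% SDS in the cathode buffer.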